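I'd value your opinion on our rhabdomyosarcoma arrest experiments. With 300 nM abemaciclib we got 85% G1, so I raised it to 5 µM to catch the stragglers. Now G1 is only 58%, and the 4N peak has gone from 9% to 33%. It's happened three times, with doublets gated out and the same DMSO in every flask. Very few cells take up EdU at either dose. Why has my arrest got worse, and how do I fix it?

At 5 µM, abemaciclib is almost certainly hitting kinases beyond CDK4/6. Cells that would have divided and stopped in G1 are getting stuck in G2 instead, which explains the larger 4N peak with little EdU uptake. Less likely, they are failing division and arresting as tetraploid G1 cells.

Go back to 300 nM. Getting 85% G1 with very little EdU is already a good arrest, and your stragglers are mostly not replicating, so more drug is unlikely to help. To tighten it, compare 150, 300 and 500 nM at 24 and 48 hours, starting with fresh, subconfluent cells, as those given 5 µM may not recover. Choose the lowest dose that suppresses EdU and phospho-Rb without raising the 4N fraction. A 24-hour EdU label during the second day will reveal any slow cyclers that a short pulse misses.

If you want to identify the 4N cells, stain for cyclin B1 and phospho-histone H3 alongside DAPI. G2 cells have cytoplasmic cyclin B1 without strong phospho-H3, mitotic cells are strongly phospho-H3 positive, and tetraploid G1 cells lack both and are often binucleate. Look at the 300 nM sample too, since rhabdomyosarcoma cultures can contain tetraploid or fused cells that will never join the 2N peak.

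If you still need a cleaner arrest, try the more selective palbociclib at 0.5 to 1 µM.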